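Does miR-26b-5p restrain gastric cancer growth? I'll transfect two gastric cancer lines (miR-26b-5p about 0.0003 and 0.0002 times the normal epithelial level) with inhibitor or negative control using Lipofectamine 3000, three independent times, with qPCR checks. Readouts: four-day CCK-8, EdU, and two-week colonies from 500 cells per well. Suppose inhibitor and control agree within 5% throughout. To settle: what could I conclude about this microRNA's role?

An inhibitor can only relieve repression that a microRNA is already exerting. These lines contain roughly 3,000 and 5,000 times less miR-26b-5p than normal epithelium. Even if a normal cell held a generous 10,000 copies, as a rough illustration, the cancer cells would hold only two or three, far too few to repress a much larger pool of target transcripts. Removing them should leave growth unchanged whether or not the microRNA is a strong suppressor at its normal level. Agreement among CCK-8, EdU and colony assays does not help, because all three share this limitation. Nor would qPCR establish functional inhibition, since the signal may be near its detection limit and residual inhibitor can interfere with the assay.

A transient inhibitor also becomes diluted during two weeks of colony growth. That could weaken a colony effect, but it is secondary here and would not explain unchanged early EdU incorporation.

The supportable conclusion is only that the inhibitor did not measurably change growth in two lines that already nearly lack miR-26b-5p. Whether the microRNA restrains gastric cancer growth would remain open. The informative experiment is to restore it in these lines, using a mimic titrated towards normal epithelial levels, or stable expression for colonies, and to confirm activity with a target reporter. The inhibitor belongs in the normal epithelial cells or a cancer line that retains substantial expression.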